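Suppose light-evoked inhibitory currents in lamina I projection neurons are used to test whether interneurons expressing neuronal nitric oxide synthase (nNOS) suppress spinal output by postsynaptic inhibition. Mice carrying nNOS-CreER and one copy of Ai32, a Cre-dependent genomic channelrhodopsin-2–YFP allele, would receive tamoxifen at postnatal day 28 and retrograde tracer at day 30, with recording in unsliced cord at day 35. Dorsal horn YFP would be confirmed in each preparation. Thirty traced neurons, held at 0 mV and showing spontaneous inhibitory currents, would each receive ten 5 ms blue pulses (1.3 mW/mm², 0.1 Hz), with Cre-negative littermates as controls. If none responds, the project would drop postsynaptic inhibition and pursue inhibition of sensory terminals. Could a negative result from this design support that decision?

A negative result is informative only if an inhibitory current would have been detected and the interneurons actually fired.

Detection appears adequate. With a low-chloride internal solution, holding at 0 mV gives roughly 60 to 70 mV of driving force, and spontaneous currents show that inhibitory events are visible. Sampling is also reasonable: if 10% of projection neurons received input, the chance of missing it in thirty independent cells would be about 4%. Ten trials allow for occasional release failures, and ten-second intervals allow substantial channel recovery.

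Firing depends on how much light reaches how much channelrhodopsin. Half-maximal activation requires around 1 mW/mm², so 1.3 mW/mm² is below saturation even at the surface. Many nNOS interneurons lie in laminae II and III, roughly 50 to 200 µm deep, and five-week-old cord contains strongly scattering myelin. An attenuation length near 100 µm would leave about 0.2 to 0.8 mW/mm². At those intensities, channels open over several milliseconds, and a 5 ms pulse is also much shorter than a membrane time constant of perhaps 20 to 40 ms. Depolarising a 30 pF cell by 20 mV within that pulse requires at least 120 pA.

Expression may not supply that current. A single genomic copy has at most seven days for recombination, protein accumulation and transport into axons. Superficial terminals receive more light, but they cannot be assumed to contain enough channel to trigger release. Weak expression and dim, brief illumination could therefore leave the whole population below threshold.

None of the controls excludes this possibility. Visible YFP establishes expression but not spiking, spontaneous currents can come from any inhibitory neuron, and Cre-negative littermates test only for light artefacts. Because failed stimulation would affect all thirty recordings alike, it would look exactly like an absent connection.

A negative result from this design would therefore not justify dropping postsynaptic inhibition. Before the projection neurons are tested, cell-attached recordings should establish that YFP-positive interneurons at representative depths fire reliably in the same unsliced preparation, with light intensity, pulse duration or time after tamoxifen increased until they do. The thirty-cell series should then be run under those validated conditions.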